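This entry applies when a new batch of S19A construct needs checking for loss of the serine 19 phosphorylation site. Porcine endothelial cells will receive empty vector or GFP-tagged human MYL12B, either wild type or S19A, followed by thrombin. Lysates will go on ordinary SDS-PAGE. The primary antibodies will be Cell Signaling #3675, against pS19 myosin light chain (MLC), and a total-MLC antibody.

S19A blots need extra care when they are probed with the pT18+pS19 antibody #3674. That reagent detects the mutant phosphorylated at T18 alone, so a Phos-tag gel is needed before calling a band di-phosphorylated. This procedure uses #3675, which loses its signal on S19A as expected, and it involves no phosphate count. Ordinary gels are sufficient.

1. Stimulate all three cultures together. Wild type must be phosphorylated under the same conditions for a missing mutant signal to mean anything.
2. Lyse promptly under denaturing conditions. Continuing phosphatase activity could otherwise imitate loss of the site.
3. Load equal protein on two ordinary gels, with size markers. One gel will report S19 phosphorylation and the other expression.
4. Transfer, keeping the regions for both tagged and endogenous MLC. GFP makes the introduced protein run well above the native one, allowing each to be read separately.
5. Block, then probe one membrane with #3675 and the other for total MLC, following the suppliers' instructions. Wash, add the matching secondary antibodies and image without saturation, so that lanes can be compared fairly.
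6. Inspect total MLC first. Both constructs should give tagged bands of comparable strength, since an unexpressed mutant would also be blank with #3675.
7. Use the vector lane to identify endogenous MLC. It retains serine 19 and can give a #3675 band in every lane, which does not count against the construct.
8. Compare the tagged positions on the #3675 blot. If wild type is blank, troubleshoot stimulation and detection, because the positive control has failed.

When both constructs are expressed and only wild type gives a tagged #3675 band, record that the mutant lacks S19 phosphorylation and accept the batch.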